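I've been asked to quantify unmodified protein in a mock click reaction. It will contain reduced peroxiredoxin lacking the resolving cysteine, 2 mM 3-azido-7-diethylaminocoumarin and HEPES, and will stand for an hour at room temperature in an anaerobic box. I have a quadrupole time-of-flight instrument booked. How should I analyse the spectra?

Air oxidation is the obvious worry, but the box takes care of it.

What bothers me is a plentiful, supposedly idle ingredient beside a very reactive group. Such pairings can create new forms before measurement. Surplus iron in oxygenase assays can turn a peroxide product into an isomer, probably by cleaving it. Here the azide could consume my catalytic thiol, and a narrow window around the parent would hide the products and make the sample look wholly unmodified.

In fact, millimolar azidocoumarin can react with this thiol inside an hour, needing no copper or alkyne. I'll deconvolute on both sides of the parent, including the sulfenamide at +230.27 Da (azide minus N₂) and sulfur loss at −32.06 Da. I'll estimate the unmodified fraction from all three signals, after checking that vehicle-only and thiol-blocked samples lack the two new ones.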